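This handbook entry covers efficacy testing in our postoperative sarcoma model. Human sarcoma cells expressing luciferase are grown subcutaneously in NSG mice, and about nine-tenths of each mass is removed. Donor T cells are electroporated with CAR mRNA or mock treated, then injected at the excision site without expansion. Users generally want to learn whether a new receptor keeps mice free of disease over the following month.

Unexpanded human T cells are being placed directly onto very little tumor. Even without a CAR, they can clear roughly 80–100% of such remnants, masking benefit at one month.

1. Pilot each donor's mock regression and CAR timing, because the supporting evidence is slim and comes from glioblastoma.
2. Image after surgery and on alternate days through day 8, because control regression tends to begin around then.
3. Make log signal change over days 2–8 against same-donor mock cells primary, because late outcomes can converge.
4. Consider expanding cells for five days, because this tends to reduce background cures.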